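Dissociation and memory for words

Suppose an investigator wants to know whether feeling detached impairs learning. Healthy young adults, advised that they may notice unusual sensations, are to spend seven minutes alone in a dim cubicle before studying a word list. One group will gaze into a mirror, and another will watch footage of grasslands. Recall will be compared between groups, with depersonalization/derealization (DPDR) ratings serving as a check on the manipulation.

Both groups may begin learning while detached. Nature footage viewed this way increases DPDR in average and high trait dissociators, and absorption at all trait levels. Similar recall would therefore say little about dissociation. The comparison group should instead read a factual article under matching conditions, which does not detectably increase DPDR. Because reading still heightens absorption in average and high dissociators, measure both states separately, before and after, in each group. Interpret recall only after confirming that DPDR rose more with the mirror than with the article.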